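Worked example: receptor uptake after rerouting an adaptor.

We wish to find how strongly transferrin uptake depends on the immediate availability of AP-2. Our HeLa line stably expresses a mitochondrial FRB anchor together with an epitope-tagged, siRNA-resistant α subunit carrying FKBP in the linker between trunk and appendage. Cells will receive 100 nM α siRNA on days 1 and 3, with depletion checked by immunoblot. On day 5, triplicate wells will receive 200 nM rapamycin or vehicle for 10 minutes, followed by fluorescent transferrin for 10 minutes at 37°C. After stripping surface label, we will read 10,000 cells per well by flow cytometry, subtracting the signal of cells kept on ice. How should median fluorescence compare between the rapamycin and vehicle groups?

The comparison depends on the tagged α subunit supporting uptake once the endogenous protein is depleted. If FKBP spoiled its folding or interactions, both groups would start low and rapamycin would have little left to inhibit. However, the insertion lies in a long, flexible linker, leaving the trunk that assembles the complex and the appendage that recruits partners intact. The main clathrin-binding site is on β2. Rescue would have to fail almost completely to hide the effect, which is unlikely with this placement.

Rapamycin also inhibits mTORC1 and binds endogenous FKBP12, which can compete for the anchor. Twenty minutes of mTORC1 inhibition should change transferrin uptake little compared with removing its main adaptor, and an overexpressed anchor normally has enough capacity for both proteins. AP-2 cycles between membrane and cytosol over seconds to a few minutes, so ten minutes should trap most of it. Coating mitochondria for so short a time is unlikely to starve the cells of energy.

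The remaining steps are shared by both groups. Dilute solvent should do little, and off-target effects of the siRNA will be matched. Stripping removes surface transferrin while sparing the endosomal pool. Incomplete stripping could narrow the gap, because blocked cells accumulate surface receptors, but a large fraction would have to remain to conceal the block. Ice stops endocytosis while allowing binding, so that control reasonably estimates residual surface label and autofluorescence.

You should see a much lower median with rapamycin than with vehicle. As a rough estimate, expect a background-subtracted signal of a tenth to a third of the vehicle value, approaching that of α depletion without rescue. The remainder would mostly reflect residual endogenous or uncaptured AP-2, and the drop would show that transferrin uptake depends strongly on AP-2 being immediately available.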